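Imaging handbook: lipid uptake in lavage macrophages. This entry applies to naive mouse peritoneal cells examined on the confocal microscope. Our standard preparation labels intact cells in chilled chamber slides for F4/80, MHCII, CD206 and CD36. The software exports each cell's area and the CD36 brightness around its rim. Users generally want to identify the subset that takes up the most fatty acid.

1. Do not rank by area or rim brightness, because small, dim MHCII+CD206+ cells take up more than F4/80-high residents.
2. Predict from intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, because these follow uptake in these subsets.
3. Warm a second chamber to 37 °C for 20 minutes before staining, and compare CD36 per subset. MHCII-high cells gain surface receptor that chilled preparations miss.
4. Give live cells 5 µM BODIPY C16 for the same warm interval, wash cold and image immediately. Comparing internal fluorescence within each mouse settles the ranking.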